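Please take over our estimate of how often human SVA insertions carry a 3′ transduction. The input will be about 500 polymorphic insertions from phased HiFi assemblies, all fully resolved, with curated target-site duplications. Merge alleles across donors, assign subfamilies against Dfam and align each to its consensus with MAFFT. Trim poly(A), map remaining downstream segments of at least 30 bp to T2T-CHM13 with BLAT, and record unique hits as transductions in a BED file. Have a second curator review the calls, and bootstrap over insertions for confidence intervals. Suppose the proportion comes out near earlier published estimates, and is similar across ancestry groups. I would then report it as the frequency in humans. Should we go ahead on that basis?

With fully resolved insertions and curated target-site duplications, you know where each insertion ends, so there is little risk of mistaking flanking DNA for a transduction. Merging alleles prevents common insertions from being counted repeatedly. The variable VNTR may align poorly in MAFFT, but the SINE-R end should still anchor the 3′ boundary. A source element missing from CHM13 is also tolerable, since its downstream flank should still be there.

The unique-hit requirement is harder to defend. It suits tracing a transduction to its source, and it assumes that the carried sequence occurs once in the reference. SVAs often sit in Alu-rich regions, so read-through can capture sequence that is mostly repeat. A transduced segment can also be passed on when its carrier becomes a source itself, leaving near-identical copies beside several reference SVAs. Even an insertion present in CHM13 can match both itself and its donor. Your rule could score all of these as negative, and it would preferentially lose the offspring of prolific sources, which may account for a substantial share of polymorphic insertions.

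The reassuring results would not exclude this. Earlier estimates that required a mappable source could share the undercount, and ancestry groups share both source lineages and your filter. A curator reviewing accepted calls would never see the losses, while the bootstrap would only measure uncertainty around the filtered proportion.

Is the length floor any better founded? Thirty bases helps BLAT, but it is not an established biological minimum. A transcript running just past its parent's tail would carry little more than that parent's target-site duplication, often around a dozen bases. You would discard such events unseen, although your sequence is accurate enough to test them against likely parents.

Since both rules risk undercounting, I would not yet call this the human frequency. Keep short segments and confirm them against the sequence immediately after candidate parents' tails, using unrelated flanks to gauge chance matches. Also rescue multiply mapped segments by excluding hits that are themselves transduced copies. Report the rate among polymorphic insertions with and without short calls, and give the original figure only as a lower bound.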